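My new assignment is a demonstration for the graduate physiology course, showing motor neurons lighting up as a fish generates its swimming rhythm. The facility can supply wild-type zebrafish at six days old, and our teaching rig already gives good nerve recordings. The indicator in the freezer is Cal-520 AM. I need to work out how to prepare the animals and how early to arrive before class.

These signals come from dye trapped inside cells, and motor neurons probably pick it up through their axons in muscle. Stripping muscle could break that path and stain interneurons. So I will anesthetize, remove only the midbody skin on each side, and allow a whole hour in roughly 40 µM dye, covered, before rinsing. Rushing could leave faint somata.

Most local motor neurons should fill, but the modest evidence concerns other dyes. Beforehand, I will try Cal-520 in a red motor neuron reporter line, counting both missed and wrongly labeled cells.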